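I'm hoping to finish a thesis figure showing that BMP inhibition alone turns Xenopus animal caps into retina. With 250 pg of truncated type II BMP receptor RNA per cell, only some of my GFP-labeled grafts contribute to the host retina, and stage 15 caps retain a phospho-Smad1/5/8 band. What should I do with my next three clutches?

Most people would inject more, but this receptor can suppress Activin/Nodal–Smad2 even during partial BMP blockade. Extra retina could then come from inhibiting both.

Instead, blot phospho-Smad2 and phospho-Smad1/5/8 at 0, 30, 60, 125 and 250 pg. Go only as high as phospho-Smad2 stays within control variation. Should no effective dose pass, switch reagents or claim dual inhibition. Published findings are inconsistent, so check each clutch.

If you later make retina outside frog caps, test with and without Activin/Nodal inhibition, because sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.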